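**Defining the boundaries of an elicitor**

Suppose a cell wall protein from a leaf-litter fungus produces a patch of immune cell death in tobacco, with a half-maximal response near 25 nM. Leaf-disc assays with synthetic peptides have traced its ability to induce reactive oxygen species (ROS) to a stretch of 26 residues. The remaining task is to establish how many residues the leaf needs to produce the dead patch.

Change reagents at this stage. Although the peptides are already in the freezer, a ROS-active peptide may leave tissue healthy when the same residues on a carrier would kill it. Its failure cannot establish a boundary.

Instead, place the core behind an N-terminal His tag and maltose-binding protein (MBP). Make progressive truncations too, plus a version with four native residues added at each end. Express these in E. coli, purify on nickel resin and retain the carrier. Infiltrate each at 1 µM, comfortably above this protein's half-maximal dose. Put the full-length fusion and identically prepared MBP on every leaf, and score days two to five in three independent experiments.

The boundary lies where a longer fusion kills and a shorter one, confirmed intact by mass, consistently resembles MBP. Report it with readout, format and dose, since it does not establish activity without the carrier.

This precaution rests on a single elicitor family. Test the free core alongside its fusion, and if it kills reliably, peptides remain suitable for mapping.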